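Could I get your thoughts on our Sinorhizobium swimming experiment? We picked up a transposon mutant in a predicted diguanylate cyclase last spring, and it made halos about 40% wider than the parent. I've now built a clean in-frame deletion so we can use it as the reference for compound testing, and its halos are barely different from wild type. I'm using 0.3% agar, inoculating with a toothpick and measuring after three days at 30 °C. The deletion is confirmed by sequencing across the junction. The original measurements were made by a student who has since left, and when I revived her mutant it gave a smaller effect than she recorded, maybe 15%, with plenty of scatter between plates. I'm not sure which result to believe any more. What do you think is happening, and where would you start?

I would believe the deletion. Sinorhizobium has many diguanylate cyclases, and losing one often changes little. The original 40% was probably inflated by assay variation, and the remaining 15% may be noise.

1. Plate and inoculum variation is likeliest, given the scatter. Pour equal volumes from one batch, dry them identically, and replace the toothpick with 2 µL of culture at matched OD600, around 0.3.
2. The transposon strain may differ elsewhere, since soft agar readily selects faster swimmers and parent stocks drift. Compare mucoidy, because expR status affects motility in S. meliloti. Transduce the insertion into your current parent, or sequence the strains.
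3. The insertion may affect a neighbouring gene or leave an active protein fragment. Suspect this if the phenotype transduces, and check its position and whether the intact gene complements it.

Start with the deletion, the transposon mutant and their respective parents, fresh from the freezer. Put all four on each of six plates, rotate positions, incubate in a humid box, and measure at 48 and 72 hours. Repeat on three days, comparing mutant to parent within each plate.

If the difference vanishes, stop chasing it. Either way, the deletion's halo is too weak a reference for compound testing. Try attachment or c-di-GMP measurements, or overexpress the cyclase alongside a catalytically dead control and look for compounds that restore swimming.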